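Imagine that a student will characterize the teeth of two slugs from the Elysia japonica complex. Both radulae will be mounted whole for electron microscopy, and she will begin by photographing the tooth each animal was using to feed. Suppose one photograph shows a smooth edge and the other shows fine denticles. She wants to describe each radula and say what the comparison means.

**Can she call the first radula smooth?**
No. In Elysia aowthai, both conditions can coexist in one radula, for undetermined reasons. Older teeth can be denticulate when the active tooth looks smooth, although observations are few.

**What should she do next?**
She should scan all clean, intact edges in both limbs by scanning electron microscopy, state her coverage and illustrate any mixture with positions.

**Would a remaining difference establish two species?**
Not by itself in this complex. She should withhold that judgment until she has compared tooth tips, pericardium, dorsal sinuses and DNA.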